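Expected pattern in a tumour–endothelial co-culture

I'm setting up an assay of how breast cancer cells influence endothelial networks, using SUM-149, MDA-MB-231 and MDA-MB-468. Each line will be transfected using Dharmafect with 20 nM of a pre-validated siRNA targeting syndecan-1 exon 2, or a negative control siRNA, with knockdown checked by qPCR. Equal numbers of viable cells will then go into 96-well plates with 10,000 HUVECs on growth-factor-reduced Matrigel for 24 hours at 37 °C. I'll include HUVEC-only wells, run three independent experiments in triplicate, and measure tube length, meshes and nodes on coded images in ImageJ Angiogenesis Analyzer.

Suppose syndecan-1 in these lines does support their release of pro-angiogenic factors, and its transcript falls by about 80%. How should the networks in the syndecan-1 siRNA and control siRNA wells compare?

An 80% fall in transcript should substantially lower syndecan-1 protein, which turns over quickly at the cell surface, provided the cells are plated after the usual two to three days of knockdown. Silencing should then persist through a 24-hour assay. On the stated assumption, the neighbouring HUVECs will receive less pro-angiogenic stimulus. Plating equal viable numbers and using a transfected control largely accounts for differences in survival and reagent exposure.

One risk is that HUVECs form networks on Matrigel without tumour cells, leaving little room for stimulation. To erase the difference, the medium and matrix would have to drive a nearly maximal response by themselves. That can happen in richly supplemented endothelial medium, but growth-factor-reduced Matrigel lowers the background, and by 24 hours poorly supported networks tend to regress. The HUVEC-only wells will show how much range is available.

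A second risk is that the analysis counts tumour cells as part of the network. MDA-MB-231 in particular can form cords on Matrigel, while MDA-MB-468 tends to form clusters. Tumour cells are equally numerous in both arms, however, so cancelling the endothelial effect would require knockdown to increase their own cord formation by a comparable amount, consistently across lines that behave quite differently. This is more likely to alter the size of the difference than its direction. Labelling the HUVECs would establish the strictly endothelial share.

The syndecan-1 siRNA wells should therefore show sparser, more fragmented networks than the control siRNA wells, with shorter total tube length and fewer nodes and meshes. Meshes will probably fall most, because a single broken segment opens a loop. The reduction should be partial, moving towards the HUVEC-only level, and should vary among the three lines. It should not be expected to match the 80% fall in transcript.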